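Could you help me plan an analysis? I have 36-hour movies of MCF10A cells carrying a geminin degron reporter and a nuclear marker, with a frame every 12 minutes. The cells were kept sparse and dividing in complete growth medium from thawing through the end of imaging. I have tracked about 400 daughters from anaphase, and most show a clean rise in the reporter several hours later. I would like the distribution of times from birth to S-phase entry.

You can take the start of the reporter's rise as S-phase entry. The rise marks APC/C-Cdh1 inactivation, and it runs ahead of detectable DNA synthesis by about an hour when MCF10A cells are in their first cycle after mitogen starvation. Yours have been dividing in complete medium all along, so the two events roughly coincide and no offset is needed.

1. Extract background-subtracted nuclear fluorescence for each daughter, and remove traces with tracking errors.
2. Around the beginning of the sustained rise, fit F(t) = a + b·t + c·max(0, t − t0). The first two terms describe the baseline, c is the added slope, and t0 is the onset. Keep the fitting settings the same for all cells.
3. Overlay a sample of fits on the raw traces to confirm that t0 sits at the bend.
4. Subtract each cell's anaphase time from its t0.

Plot these intervals for each replicate, and say how many daughters never showed a rise. In your methods, define entry as reporter onset.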